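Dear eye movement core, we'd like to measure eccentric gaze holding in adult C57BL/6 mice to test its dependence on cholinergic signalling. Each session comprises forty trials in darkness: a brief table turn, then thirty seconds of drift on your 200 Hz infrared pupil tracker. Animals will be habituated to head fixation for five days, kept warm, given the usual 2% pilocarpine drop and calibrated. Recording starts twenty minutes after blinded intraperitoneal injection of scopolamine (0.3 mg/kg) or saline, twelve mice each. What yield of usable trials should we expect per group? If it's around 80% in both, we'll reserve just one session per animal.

Your mouse arrives habituated and is kept warm, so struggling and cooling should cost relatively few trials, and 200 Hz is ample for slow drift. It receives pilocarpine because in darkness its pupil would otherwise open so wide that the lids obscure the edge and the tracker loses its fit. The drop prevents that by activating muscarinic receptors on the iris sphincter, and you calibrate on the resulting small pupil.

Then scopolamine enters the circulation and reaches those same receptors. It is a potent competitive antagonist, and at 0.3 mg/kg it can be expected to dilate a mouse pupil. The local pilocarpine may resist it partly, but the drop is wearing off while the mouse waits twenty minutes and then sits through at least twenty more of trials. The saline animals should mostly keep trackable pupils, whereas the treated animals risk losing theirs just as recording gets going.

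That could spoil even the trials you keep. A wide pupil is most easily clipped at eccentric positions, which are the ones you need, and a changing diameter can shift the apparent centre and invalidate the calibration. You could then measure a group difference in drift that comes from the iris. The pupils might also unblind the operator. Extra sessions would repeat these problems, and physostigmine drops would be no dependable escape, since they ultimately act through the same blocked receptors.

So 80% is plausible for saline, but I can't offer that figure for scopolamine, where the yield could be very low. Before reserving the study sessions, run three spare mice through the exact timeline under each treatment on separate days, recording pupil diameter and usable eccentric trials through to trial forty. If the pupils stay small and stable and both yields approach 80%, book one session per animal. If they dilate, as I expect, move both groups to a method that doesn't depend on the pupil, such as an implanted magnet with a field sensor, and base the booking on its yield.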